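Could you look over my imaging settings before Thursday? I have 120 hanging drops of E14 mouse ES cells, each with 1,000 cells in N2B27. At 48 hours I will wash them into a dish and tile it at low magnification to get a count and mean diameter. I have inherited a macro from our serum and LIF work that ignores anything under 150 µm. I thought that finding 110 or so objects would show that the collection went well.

Please reset that cutoff before using the macro. With serum and LIF, a drop's cells collect into one aggregate. In N2B27 they usually form several unequal ones, so your filter could remove much of the sample and leave a misleadingly large, uniform remainder.

1. Before washing, photograph about ten undisturbed drops and average their aggregate counts to get k. The evidence here is sparse and descriptive, so I cannot give you a standard value.
2. Set magnification, tile number and debris threshold from those pictures, retaining the smallest real aggregates. As a guide, dividing the cells among four equal spheres reduces diameter to 63%, and unequal division makes some smaller still.
3. Predict the harvest as 120 × k × the fraction recovered.
4. Compare the macro's total with that prediction. If k were three and recovery 90%, you would expect about 320, and finding 110 would point to loss, fusion or overfiltering.
5. Report counts per drop and every diameter alongside the mean.

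Should you later need matched sizes, use non-adherent, round-bottomed wells.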